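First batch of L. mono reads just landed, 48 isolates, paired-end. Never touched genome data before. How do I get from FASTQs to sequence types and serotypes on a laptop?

Assemble the reads, then run mlst and LisSero on the assemblies. A laptop with 16 GB of RAM should manage 48 isolates overnight or within a day.

1. Install Miniforge (inside WSL2 on Windows) and add the Bioconda channel. Install fastp, shovill, quast, mlst and lissero, using separate environments to avoid conflicts.

2. Back up the FASTQs and try one isolate before looping over the rest. Trim with `fastp -i A_R1.fastq.gz -I A_R2.fastq.gz -o A_1.fq.gz -O A_2.fq.gz`. You want at least 30-fold coverage, or about 90 million bases.

3. Assemble with `shovill --R1 A_1.fq.gz --R2 A_2.fq.gz --outdir A --gsize 3M --cpus 4 --ram 12`. Every assembly is called contigs.fa, so copy each into an assemblies folder under its isolate name.

4. Run `quast.py assemblies/*.fa`. Expect about 2.8 to 3.2 Mb, 38% GC and usually under 100 contigs. A much larger assembly suggests contamination.

5. Run `mlst assemblies/*.fa > st.tsv` and `lissero assemblies/*.fa > serogroups.tsv`.

LisSero predicts serogroups, such as 4b/4d/4e, so report them that way. If an ST is missing, upload the assembly to Institut Pasteur's BIGSdb-Lm, since it may be newer than your local database. A shared ST alone doesn't establish that two isolates are the same strain.

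Check any 1/2b calls against their lineage and clone in BIGSdb-Lm. LisSero reads marker genes that can be lost or gained, so ST782 (a 4b clone) and some lineage II 1/2a strains come out as 1/2b. If they conflict, go by the closest core-genome relatives of known serotype.

If installation becomes a fight, Galaxy Europe runs Shovill and MLST free in your browser.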